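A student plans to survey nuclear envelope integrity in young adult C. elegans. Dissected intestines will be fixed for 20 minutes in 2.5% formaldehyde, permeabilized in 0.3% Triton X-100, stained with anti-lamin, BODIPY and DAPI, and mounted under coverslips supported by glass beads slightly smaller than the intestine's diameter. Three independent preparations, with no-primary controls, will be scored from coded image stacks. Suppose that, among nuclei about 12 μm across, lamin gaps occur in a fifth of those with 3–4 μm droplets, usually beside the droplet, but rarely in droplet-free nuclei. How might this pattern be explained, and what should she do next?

The pattern suggests that large nuclear lipid droplets are associated with local damage to the lamina, most plausibly because they deform it or displace lamin as they grow against it. She should next test whether these nuclei leak in living worms, and whether the droplet or the gap comes first.

A droplet of 3–4 μm spans a quarter to a third of the nucleus, so it could readily disturb the adjacent envelope. Gaps lying beside droplets, together with their rarity in droplet-free nuclei, point to a local interaction. The reverse order is also possible, with droplets forming or entering where the lamina is already weak.

Could the coverslip have pushed droplets through the envelope? That would require substantial flattening of deformable nuclei. Here the tissue is cross-linked before mounting, and beads nearly as wide as the intestine bear the coverslip, leaving only slight compression of a tissue considerably thicker than its nuclei. Mounting is therefore an unlikely explanation.

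A lamin gap does not necessarily mean that the nuclear membranes have opened. She should image worms expressing tagged lamin and a soluble nuclear fluorescent reporter, with droplets labelled, and follow individual nuclei. Reporter escape and recruitment of BAF-1 beside a droplet would indicate rupture, whereas a gap with the reporter retained would suggest a lamina defect beneath sealed membranes. If droplet contact precedes the gaps, she can then test whether reducing droplet size makes them rarer.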